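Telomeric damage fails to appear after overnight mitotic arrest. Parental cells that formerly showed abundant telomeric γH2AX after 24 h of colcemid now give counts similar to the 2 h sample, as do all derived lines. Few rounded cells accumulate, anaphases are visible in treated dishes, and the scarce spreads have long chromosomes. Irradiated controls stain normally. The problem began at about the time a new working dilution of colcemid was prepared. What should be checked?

The new colcemid dilution is almost certainly too weak or inactive. Anaphases should not occur under an effective block, and the scarcity of rounded cells and the long chromosomes also indicate that cells are passing through mitosis. The few spreads therefore come from cells that have only just entered it, without the hours of arrest needed for telomere deprotection. Normal irradiated controls argue against a γH2AX staining problem.

Discard the dilution and dose directly from an unopened bottle at the previously successful concentration, typically 100 ng/ml. For the usual 10 µg/ml commercial solution, this is 1:100, or 100 µl per 10 ml of medium. Check the preparation record for a unit error, or for a ready-to-use solution having been diluted as though it were a concentrate. Light exposure or poor storage is the next possibility, followed by a bad parent stock.

The quickest test is to treat subconfluent parental cells with the suspect dilution, its parent stock, new colcemid or vehicle, saving a little of the dilution for this purpose. An effective dose should produce a clear accumulation of rounded cells within 4 to 6 h, with no anaphases by DAPI, and many more rounded cells by morning. If the parent stock works, only the dilution needs replacing. Nocodazole at 100 ng/ml provides an independent check and a stopgap. If even new colcemid fails while nocodazole works, titrate it from 50 to 200 ng/ml. If neither works, thaw an earlier vial and test for mycoplasma.

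Once arrest is restored, repeat the 2 h and 24 h comparison in parental cells before returning to the derived lines. Collect the medium and washes, since long-arrested cells detach readily. The 24 h spreads should again show short, highly condensed chromosomes with abundant telomeric γH2AX.

All experiments using the suspect dilution should be repeated, including their 2 h samples. Checking for rounded cells before each harvest will catch any recurrence before staining time is wasted.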